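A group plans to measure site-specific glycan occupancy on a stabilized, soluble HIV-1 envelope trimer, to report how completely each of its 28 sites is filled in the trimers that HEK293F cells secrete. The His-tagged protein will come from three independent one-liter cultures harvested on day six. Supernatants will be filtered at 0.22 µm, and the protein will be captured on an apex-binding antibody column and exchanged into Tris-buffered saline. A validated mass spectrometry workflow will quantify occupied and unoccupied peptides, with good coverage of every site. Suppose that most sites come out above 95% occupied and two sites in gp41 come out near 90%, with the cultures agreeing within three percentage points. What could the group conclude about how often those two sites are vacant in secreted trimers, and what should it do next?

What would the numbers show directly? Each of the two sites would be vacant on about 100 − 90 = 10% of the protomers analyzed. That is not the fraction of trimers with a vacancy, since each trimer has three copies of each site.

Could the measurement itself mislead me? A validated workflow with good coverage makes detection bias unlikely, and three agreeing cultures argue against a chance result. Neither a 0.22 µm filter nor buffer exchange should sort soluble trimers by glycan occupancy.

Is the analyzed protein the same population as the secreted trimers? That has not been shown. Apex antibodies generally depend on particular apex glycans and favor a closed, well-folded conformation. Underglycosylated trimers might bind poorly and flow through, so a supernatant with many more vacancies could still yield a reading of 90%. All three cultures went through the same selection, so their agreement cannot exclude this.

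Doesn't the distance between gp41 and the apex settle it? It makes direct selection on those glycans unlikely. However, a gp41 vacancy could accompany skipped sites elsewhere on the same chain, or alter folding and hence binding. I regard that as an untested risk, and the high occupancy elsewhere is no reassurance, because selection could produce that too.

How would I find out? The His tag allows capture that is largely independent of glycans and apex shape. It also recovers monomers, dimers and aggregates, so the trimers would need separating by size.

Where do I come down? The group can report roughly 10% vacancy at each site in antibody-captured trimers, but cannot yet extend that to all secreted trimers. It should split each supernatant, purify one part by antibody and the other by nickel affinity, take the size-exclusion trimer peak from both, and run the same analysis. Trimers recovered by nickel from the antibody flow-through would show how much was missed and whether it differs. I expect vacancy in the nickel-purified trimers to be similar or higher, with moderate confidence in the direction and little in the size, and theirs is the figure to report for secreted trimers.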